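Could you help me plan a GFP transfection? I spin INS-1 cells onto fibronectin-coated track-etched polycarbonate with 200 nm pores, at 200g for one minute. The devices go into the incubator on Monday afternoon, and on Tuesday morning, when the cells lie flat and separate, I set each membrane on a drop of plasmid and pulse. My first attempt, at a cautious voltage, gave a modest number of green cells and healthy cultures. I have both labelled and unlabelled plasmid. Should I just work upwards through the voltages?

Yes, keep your fibronectin membranes and run an ordinary voltage series.

The surface would be my first suspect if you pulsed within minutes of spinning. Centrifugation alone does not seem to seal cells over pores, and on that schedule INS-1 cells take up very little plasmid through bare, PVP-coated or even fibronectin-coated polycarbonate. A thin alumina coating is the remedy there. Your cells, however, have all night to attach and are already spread when you pulse. Fibronectin is an established surface for cells cultured in place, so you have no reason to replace it.

1. Prepare matching devices with your present cell number and overnight incubation. Confirm the usual spreading before you use them.
2. Hold the plasmid concentration, electrode gap, pulse width and pulse number constant, so that any change can be assigned to voltage.
3. Test your current voltage and three or four modestly higher settings. Include untreated cells, and cells pulsed without plasmid at each setting.
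4. Use labelled plasmid on one set of devices. Wash those cells and measure uptake immediately, which separates entry from later expression.
5. Use unlabelled plasmid on a parallel set. Harvest, reseed a known number of cells, and measure GFP and absolute cell count at 48 hours. Counting matters because a viability stain misses cells that have detached and washed away.
6. Choose the lowest voltage that gives enough living green cells for your purpose, and confirm it on three separate days.

If counts fall in the pulsed cells even without DNA, reduce the voltage. If they fall only when DNA is present, try less plasmid, accepting that more cells may stay untransfected. Your own series will tell you what efficiency this device can reach.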